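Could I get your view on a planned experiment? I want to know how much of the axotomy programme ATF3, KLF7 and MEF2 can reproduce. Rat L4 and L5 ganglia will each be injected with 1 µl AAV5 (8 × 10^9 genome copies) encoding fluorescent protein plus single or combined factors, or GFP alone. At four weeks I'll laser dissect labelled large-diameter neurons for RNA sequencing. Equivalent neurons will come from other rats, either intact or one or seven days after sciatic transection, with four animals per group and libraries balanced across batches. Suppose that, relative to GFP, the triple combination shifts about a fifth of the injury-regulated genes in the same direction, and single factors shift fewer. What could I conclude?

My first thought is that a needle in the ganglion injures some neurons, and ATF3 is very responsive to that. Could it mimic the factors? The GFP animals get the same injection and viral dose, so that contribution is subtracted in your comparison. To mask much of the effect, the injection would have to leave a large share of the sampled neurons strongly axotomy-like four weeks later. A 1 µl injection should cause limited, largely transient damage, so that's unlikely, and your GFP and intact samples will show directly how close the baselines are.

The injury gene list comes from the same class of neuron, and batches are balanced, so the overlap is meaningful, taking it that these are statistically supported changes.

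I'd conclude that ATF3, KLF7 and MEF2 together are sufficient to drive part of the axotomy programme in large sensory neurons, about a fifth of its genes by direction of change, and more than any one factor does alone. Most of the programme isn't detectably reproduced under these conditions.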